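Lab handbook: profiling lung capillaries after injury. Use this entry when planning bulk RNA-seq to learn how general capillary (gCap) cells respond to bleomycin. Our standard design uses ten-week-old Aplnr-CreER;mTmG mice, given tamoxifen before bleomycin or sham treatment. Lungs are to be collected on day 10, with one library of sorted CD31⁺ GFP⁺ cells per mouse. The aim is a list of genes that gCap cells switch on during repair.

1. **Record the samples as gCap-enriched Aplnr-lineage endothelium.** The driver labels mostly gCap cells, but also subsets of arterial and venous endothelium, including in large vessels. Expect about 96% of labeled cells in sections to lie in capillaries. Do not quote this as sort purity, which tissue counts do not measure.

2. **Do not certify a sample by capillary markers.** Labeled arterial and venous cells share many gCap transcripts. The venous subset expresses Gpihbp1 and Npr3, so a mixed sample passes that test.

3. **Reserve reporter lungs of the same age and treatment.** A bulk library cannot distinguish a modest change across capillaries from a large change in a few veins. Sections keep that information.

4. **Locate every signal central to your claim.** Detect the transcript or protein alongside GFP, and identify veins and arteries by anatomy together with Slc6a2 and αSMA staining. Give this step the most care, because it shows which vessels respond.

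5. **Try extra gates when carryover could change the conclusion.** CD157⁻ and Kit-high are the first candidates. Validate purity and yield in sham and injured lungs by examining both kept and rejected cells, since a Kit-high gate may throw away activated gCap cells.

6. **Use single cells if the gates fall short.** Deplete CD45⁺ cells from dissociated lung, sequence, cluster and map the reporter transcript. Identify veins by Bst1, Slc6a2 and Amigo2 together, and select gCap cells computationally. This costs more, but separates labeled gCap cells from labeled arterial and venous cells, including after injury.

7. **Match the wording to the evidence.** For the standard day 10 survey, run the CD31⁺ GFP⁺ sort, which gives strong enrichment. Report the full list under the name in step 1, and reserve "induced in gCap cells" for genes you have placed in those cells.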